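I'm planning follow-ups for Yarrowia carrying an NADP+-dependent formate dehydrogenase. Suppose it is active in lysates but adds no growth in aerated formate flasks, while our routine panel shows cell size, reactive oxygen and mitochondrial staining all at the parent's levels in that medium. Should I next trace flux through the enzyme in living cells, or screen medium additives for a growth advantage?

When a working part yields no improvement, consider whether it incurs a cost that swallows the gain. NADPH-producing enzymes can do that on formate by increasing reactive oxygen. Because this varies from lab to lab, each strain needs measuring, and an increase would justify comparing parent and construct with and without antioxidant.

Your panel already supplies that measurement. With no extra reactive oxygen and no loss of mitochondrial signal, there is no sign of an added injury to rescue.

Go ahead with tracing. Feed deuterated formate and look for label transfer into NADPH, using the parent as background. If flux is substantial, examine ATP supply and formate assimilation next.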